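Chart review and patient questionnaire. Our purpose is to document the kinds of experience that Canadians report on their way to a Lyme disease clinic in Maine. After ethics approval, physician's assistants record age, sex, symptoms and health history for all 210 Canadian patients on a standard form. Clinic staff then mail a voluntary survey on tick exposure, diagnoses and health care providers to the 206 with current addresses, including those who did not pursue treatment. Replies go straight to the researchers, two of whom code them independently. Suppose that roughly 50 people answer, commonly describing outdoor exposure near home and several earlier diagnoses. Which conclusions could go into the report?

The report can conclude that some Canadians reaching this clinic describe outdoor exposure near home and several earlier diagnoses, and that these accounts were common among the roughly 50 respondents. It can also give the age, sex, symptoms and health history of all 210 patients from the charts.

With only about a quarter replying, respondents may well differ from the rest in sex, home region or tick exposure. That would matter if we were estimating how often each experience occurs across the cohort. Our purpose, however, is to document the kinds of experience people report, and an account remains valid for that purpose whoever else stays silent. Fifty replies are ample to identify recurring themes, although rarer ones may be missed. Inviting those who did not pursue treatment widens the range, and independent coding makes the themes more dependable.

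Present each theme as patient-reported experience, with its count among respondents and anonymized examples, including the diagnoses received and providers consulted. State the response rate of about 24% in the methods.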